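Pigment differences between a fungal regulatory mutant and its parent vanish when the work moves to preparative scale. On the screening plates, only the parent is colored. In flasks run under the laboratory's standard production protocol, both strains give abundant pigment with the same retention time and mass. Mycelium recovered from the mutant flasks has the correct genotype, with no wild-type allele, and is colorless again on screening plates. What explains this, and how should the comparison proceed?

The most likely explanation is that the production conditions bypass the need for the regulator. The recovered mutant has the right genotype and is colorless again on plates, which argues strongly against contamination or a stable suppressor. Scaling up probably changed the medium, pH, aeration and growth form together, and production protocols are usually optimized to push biosynthesis hard. A richer medium alone can be enough: Aspergillus niger needs LaeA to make the pigments asperrubrol and atromentin on Czapek yeast autolysate agar, but makes them without it on yeast extract sucrose agar. Whether your fungus responds similarly needs testing. A second possibility is that the mutant is merely slower and catches up by harvest.

I would proceed as follows:

1. Cross medium with format. Grow both strains on the screening and production media, each as agar and as shaken liquid, in triplicate with matched spore inocula, temperature and light. If mutant pigment follows the medium, composition is responsible. If it follows the format, suspect aeration or submerged growth.
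2. Sample early, midway and at the usual harvest. Measure pigment by LC in both mycelium and medium, along with dry weight and pH. Dilute extracts into the linear range, since saturation can make unequal amounts look alike, and include uninoculated medium.
3. Isolate the responsible factor. Swap carbon source, nitrogen source, buffering and any supplements individually. Check the seed culture, and any resin or inducer that the standard protocol includes.
4. Confirm the result under one condition that shows the difference and one that hides it, using a complemented strain and RT-qPCR of the core biosynthetic gene. Matching MS/MS and UV spectra will strengthen the pigment identification.

If material is needed now for the comparison, scale out on the screening agar, even if it yields less. Extracting 50 to 100 plates per strain is a reasonable start, adjusted to the yield from a few pilot plates, and it preserves the conditions that produced the phenotype. Static liquid culture in screening medium is easier to handle if a small trial retains the difference. If the aim is only to purify pigment for identification, the existing flasks are suitable.

Report the regulator as required for pigmentation under the screening conditions, and include the flask result as evidence that the requirement is conditional.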